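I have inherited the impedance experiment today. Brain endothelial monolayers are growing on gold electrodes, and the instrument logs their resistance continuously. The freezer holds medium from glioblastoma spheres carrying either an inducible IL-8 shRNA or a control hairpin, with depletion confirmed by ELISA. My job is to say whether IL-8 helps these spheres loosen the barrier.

Each trace arises from receptors responding to everything the spheres secreted, and that response has a ceiling. Residual IL-8 and other factors could reach it, giving me matching traces despite good silencing.

So I will first run control medium from neat to 1:100 or beyond, treating 1:20 as a guess to test on these electrodes. I will lock in a dilution where the resistance drop is strong but no longer maximal, then compare both media at that strength. My conclusion will cover that dose only, with any neat traces reported alongside.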